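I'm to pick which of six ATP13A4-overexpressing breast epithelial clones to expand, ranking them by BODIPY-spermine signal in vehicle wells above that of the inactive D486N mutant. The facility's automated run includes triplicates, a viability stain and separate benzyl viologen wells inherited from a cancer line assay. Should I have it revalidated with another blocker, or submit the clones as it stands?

An inherited inhibitor gives me pause, because its effect may rest on a step peculiar to its original cells. That is perhaps why benzyl viologen curbs native uptake in the cancer line yet can miss uptake from overexpressed ATP13A4. If I needed suppression, I'd pretreat with the competitor MGBG, 10 µM for 30 minutes.

But an ineffective drug can only distort a number calculated from treated wells, and my ranking uses none. The same clone wins whether the drug blocks everything or nothing. I'll submit the run unchanged and expand the clone with the largest excess over the mutant.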